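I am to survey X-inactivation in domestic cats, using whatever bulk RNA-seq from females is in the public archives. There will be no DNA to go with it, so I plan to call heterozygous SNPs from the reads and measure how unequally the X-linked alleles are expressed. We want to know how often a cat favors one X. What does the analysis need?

X-inactivation leaves autosomes alone, so each library carries its own control. A small share of public dog, rat and livestock samples are imbalanced on autosomes as well as the X, which is reason to check cats. For every sample, I'll put the two autosomes nearest the X in length through identical SNP calling, filtering and fitting, estimating the major-allele fraction on a folded scale of 0.5 to 1. If either reaches 0.60, a workable cutoff, I can't read the X value as a proportion of cells. I'll set those samples aside and count skewed cats among the rest.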